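Subtracting urine passed from fluid drunk is meant to show how well a drink rehydrates an athlete. Yet concentrated milk drinks can leave water unabsorbed in the bowel, and the calculation credits this as retained. Whenever a total absorbs something unintended, it flatters the treatment with more of that extra.

Exercise.

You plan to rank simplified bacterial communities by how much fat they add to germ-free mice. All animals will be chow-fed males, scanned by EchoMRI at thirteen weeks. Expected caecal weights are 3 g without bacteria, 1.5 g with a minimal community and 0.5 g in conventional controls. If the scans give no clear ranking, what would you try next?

Solution. Like the retention score, the scan includes gut contents that differ between treatments. EchoMRI erratically reads the enlarged germ-free caecum as fat, so the baseline is flattered and a fattening community could be discarded.

Stool water can be measured and deducted, but this error is too inconsistent for a fixed deduction. Adjusting body weight misses it, while scanning again after caecum removal pushes conventional readings up.

Rank by dissected fat instead. Let a partner take out and weigh each caecum. Then, knowing neither group nor caecal size, weigh the interscapular brown, inguinal and visceral depots, cut to agreed boundaries. Model each depot's mass on group and live lean mass.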